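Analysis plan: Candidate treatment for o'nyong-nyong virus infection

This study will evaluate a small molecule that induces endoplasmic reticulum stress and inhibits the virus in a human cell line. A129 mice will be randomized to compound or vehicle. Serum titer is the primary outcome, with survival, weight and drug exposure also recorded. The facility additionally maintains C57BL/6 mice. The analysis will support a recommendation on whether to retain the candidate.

**Rationale.** A129 animals lack type I interferon receptors. A compound's known action on the endoplasmic reticulum does not rule out a need for interferon, so this model could conceal some or all of its benefit. No negative decision on efficacy will be made until steps 1 to 3 are complete, preferably before animal dosing.

1. **Compare primary cells.** Bone marrow-derived macrophages from A129 and C57BL/6 mice will receive vehicle or noncytotoxic compound under matched infection conditions. Viral RNA and infectious titer will be measured, with donor mice as replicates. Wild-type control titers must be high enough to reveal inhibition.

2. **Estimate effects.** We will report log10(vehicle titer / treated titer) within each genotype to allow for unequal baseline growth. A model of log titer will include genotype, treatment and their interaction, accounting for donor. The interaction is the key test.

3. **Apply the decision rule.** Activity confined to wild-type cells will render a negative mouse result inconclusive. Activity in both genotypes will strengthen that result, given adequate exposure. Inactivity in both will suggest cell-type restriction.

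4. **Identify the cause.** Because the strains differ in background, any genotype difference will be followed up with receptor blockade or matched knockouts. Evidence for this kind of dependence is thin, so it will not be assumed.

5. **Test competent systems.** Follow-up will use primary human cells. Benefit against another virus in immunocompetent mice would support the regimen without establishing o'nyong-nyong efficacy.

6. **Probe the mechanism.** Groups will receive vehicle, compound, 4-phenylbutyrate to relieve the stress, or both agents. The reliever needs its own group because it may be protective and obscure reversal.

7. **Report.** Survival will be compared by log-rank test, and a slightly shorter median alone will not indicate harm. Demonstrated toxicity or significantly worse disease will count against the candidate regardless. An unresolved candidate will qualify only for further testing.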